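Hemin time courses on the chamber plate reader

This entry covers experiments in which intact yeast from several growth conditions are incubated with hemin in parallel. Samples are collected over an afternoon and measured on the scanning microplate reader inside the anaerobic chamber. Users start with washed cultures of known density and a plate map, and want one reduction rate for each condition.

A rushed plate can make the wells that waited longest look most active. Cells left in standard 40% pyridine develop additional ferrous signal, probably by leaking reductants, and there is no established way to subtract it. Steps 2–4 matter most.

1. Incubate 5–10 OD600 units in 500 µL PBS containing 5 µM hemin, then pellet and drain. Use fresh, deoxygenated reagents without ferricyanide, because both air and ferricyanide oxidize ferrous heme.
2. **Suspend each pellet in 600 µL of 10% pyridine in 0.2 M NaOH for just 1–2 minutes.** This releases surface heme, and 10–20% pyridine gives fairly constant readings despite the alkali.
3. **Spin at full speed without delay.** Handle small batches so that no tube waits while you fill others.
4. **Increase pyridine only after separation.** Add 500 µL supernatant to 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH. This gives 20% without exposing cells to it.
5. Load 270 µL per well and seal. Use a quartz plate and a compatible cover, since pyridine attacks polystyrene.
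6. Collect four 500–600 nm spectra within 15 minutes. Rising values suggest cell leakage, whereas falling values suggest oxygen.
7. Add 3 µL of 0.5 M dithionite in 0.5 M NaOH per well and reread. This comes last because it reduces all the heme.
8. Subtract blanks and baselines, then calculate 100 × A557 before dithionite / A557 after. Path length essentially cancels within each well.
9. Fit that percentage against incubation time. Up to about a fifth may appear reduced from the start, so endpoints exaggerate sustained activity.
10. Confirm that cell-free hemin lacks a ferrous peak and that rates scale with cell number, to tie the signal to the yeast.

Check the plate format against sealed cuvettes. The wash strength has had little testing, so with a new species, select the lowest of 10%, 20% and 40% that combines stability with adequate recovery. Agreement between scans cannot exclude reduction completed before the first one.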